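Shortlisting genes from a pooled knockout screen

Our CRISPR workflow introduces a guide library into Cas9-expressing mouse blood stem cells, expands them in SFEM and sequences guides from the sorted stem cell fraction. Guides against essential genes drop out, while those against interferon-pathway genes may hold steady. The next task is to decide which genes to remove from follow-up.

1. Keep the interferon-linked genes for now. Albumin-containing SFEM fosters differentiation and inflammatory cytokines that may substitute for lost basal signaling, so more efficient editing may reveal nothing.
2. Divide each edited pool between SFEM and albumin-free medium with 0.1% polyvinyl alcohol, which keeps those cytokines low.
3. Compare each gene's log fold change between media, relative to control guides. Greater depletion in polyvinyl alcohol suggests a hidden dependency.
4. Validate candidates individually with absolute stem cell counts in both media, because masking is not established for every gene.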